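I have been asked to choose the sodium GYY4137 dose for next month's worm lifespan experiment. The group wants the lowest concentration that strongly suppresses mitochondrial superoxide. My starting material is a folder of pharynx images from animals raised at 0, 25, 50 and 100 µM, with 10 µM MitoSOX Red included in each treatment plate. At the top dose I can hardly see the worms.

I should repeat the series with staining as a separate step before choosing anything. GYY4137 can quench MitoSOX on a shared plate, so I might simply be selecting the dose that best disables the probe. I'll dose without dye, wash thoroughly, and stain on donor-free agar, piloting this since it is unvalidated. The interference is only sparsely documented, so I'll also mix dye with each dose without worms, on plates and in superoxide-generating buffer. Any reproducible loss against dye with vehicle, after subtracting matching blanks, disqualifies that dose's existing images.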